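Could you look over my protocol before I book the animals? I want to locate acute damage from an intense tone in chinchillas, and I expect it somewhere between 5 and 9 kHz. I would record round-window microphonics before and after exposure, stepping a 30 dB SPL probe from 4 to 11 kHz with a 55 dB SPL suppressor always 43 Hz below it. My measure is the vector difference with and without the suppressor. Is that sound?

Change the spacing so that the suppressor steps from 4 to 11 kHz and the probe sits at the suppressor frequency divided by 2.1. Your probes will then run from about 1.9 to 5.2 kHz.

Your present spacing can register broad mid-frequency damage about as strongly, but only where its small residual clears noise. With a 4-kHz probe, that residual is about 18 dB below the probe-alone response, perhaps because local currents cancel. The wider spacing recovers about 10 dB with that probe. You gain a cleaner baseline, though the drop after injury is no larger.

Keep your levels and use separate speakers. Record each condition twice, take half the difference between repeats as noise, and accept baselines more than 6 dB above it. Plot the changes against suppressor frequency, because the residual reflects that tone's place. A probe-frequency axis would put the lesion about an octave too low.

The 43-Hz offset suits questions about the probe's own peak. Yours is about where the damage lies, so use the 2.1 ratio.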